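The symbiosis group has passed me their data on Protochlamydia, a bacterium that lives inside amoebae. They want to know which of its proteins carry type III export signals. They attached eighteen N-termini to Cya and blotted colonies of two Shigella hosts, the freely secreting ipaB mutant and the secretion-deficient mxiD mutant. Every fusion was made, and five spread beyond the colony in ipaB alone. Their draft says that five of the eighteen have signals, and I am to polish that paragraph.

For now, that sentence should say "at least five". A halo demonstrates export, but plenty of exported fusions never form one. I cannot predict how many were missed for this symbiont, so all thirteen others go into broth.

I will spin down exponential cultures of both hosts, concentrate the medium about 25-fold relative to the cells, and blot both fractions for Cya. Each construct also needs cAMP receptor protein confined to the cells, ruling out lysis, and IpaD in the ipaB medium, proving that export works.

Heavy expression can leave a meaningless trace in concentrated medium, so I want the exported share, (S/c)/(S/c + P). S and P are the unsaturated medium and cell bands, and c is how many times more culture the medium lane represents. With no established threshold, I will run a known secreted fusion and fusions from cytosolic Protochlamydia proteins for comparison.

Only a clear share specific to ipaB raises the count. An empty lane, or a trace from a very abundant fusion, is negative. Failed expression, bad controls or mxiD release leaves the question open.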